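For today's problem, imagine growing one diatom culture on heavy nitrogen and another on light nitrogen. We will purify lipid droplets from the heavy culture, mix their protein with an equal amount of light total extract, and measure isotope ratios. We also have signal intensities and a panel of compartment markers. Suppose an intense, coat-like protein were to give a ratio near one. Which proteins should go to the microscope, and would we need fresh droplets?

Each isotope ratio compares a protein's shares of two samples, so it hides how large those shares are. In Lobosphaera incisa, the abundant major droplet protein is unenriched, although its fusion reaches droplets in tobacco pollen tubes. Conceivably the fractions contaminate each other, or perhaps the protein largely lives off droplets. Filtering on enrichment loses it.

So look at your other markers, and isolate again if nothing separates. If droplet proteins rise while plastid and cytosolic proteins fall, keep the sample, base no cutoff on our flat protein, and image it alongside the enriched candidates.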